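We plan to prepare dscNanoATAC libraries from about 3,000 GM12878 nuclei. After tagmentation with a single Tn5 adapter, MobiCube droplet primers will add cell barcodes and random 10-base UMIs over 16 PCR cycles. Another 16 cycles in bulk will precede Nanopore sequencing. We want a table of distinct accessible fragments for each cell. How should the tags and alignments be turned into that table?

Begin with the molecule. Two Tn5 insertions fix a fragment's coordinates, and its droplet supplies the cell barcode. UMIs arrive only during PCR, so copies of one fragment can acquire different UMIs. Cell and coordinates are therefore what identify the fragment.

Next consider the ends. Independent priming with uniformly random 10-base UMIs would give a match with probability 1/4^10, about one in a million. That makes rejecting matches seem harmless. Yet in these libraries about four in five dual-barcode reads match. A likely, though unproven, cause is a transient hairpin between the complementary adapters, which lets a strand copy its own tags.

Now work out the cost. About two fifths of retained reads show only one barcode, leaving three fifths with two. Rejecting matches removes 3/5 × 4/5 = 12/25 of retained reads, or about half. Avoiding that loss is the main consideration in the procedure.

1. Extract tags at both ends and compare the cell barcodes with the whitelist.
2. Take about 100,000 reads before any clipping filter. Verify that within-read UMI agreement far exceeds agreement after shuffling within cells, and that matched reads have diverse UMIs and inserts that align once.
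3. Remove reads lacking a whitelist match or carrying conflicting barcodes, because their cell is uncertain.
4. Exclude inserts followed by their own reverse complement, because their ends do not represent two insertions.
5. Keep all three remaining classes, whether the read has equal UMIs, unequal UMIs or one barcode.
6. Require primary alignments with mapping quality of at least 30, and with soft and hard clipping each below 150 bases.
7. Deduplicate on cell barcode and mapping coordinates, for example using umi_tools with --per-cell and --ignore-umi.

Enter each resulting fragment in the table once.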